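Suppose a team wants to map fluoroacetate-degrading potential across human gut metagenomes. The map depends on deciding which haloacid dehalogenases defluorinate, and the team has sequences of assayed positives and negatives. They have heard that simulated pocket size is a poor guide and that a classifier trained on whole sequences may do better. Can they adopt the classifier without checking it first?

No. Neither halide-pocket size in substrate-free simulations nor clade separates defluorinators from nondefluorinators, and in at least one homolog pair, residues beyond the active site, including the C-terminus, help decide activity. That makes whole sequences worth modelling, but the model must earn its place.

Compare it with ranking by nearest assayed homolog, withholding entire sequence clusters and keeping mutants with their parents. Then assay about a dozen varied high and low scorers with controls. Use it for the map only if it wins and enriches for defluorinators. Otherwise, use nearest-homolog ranking if that predicts well, or assay a diverse panel before mapping.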